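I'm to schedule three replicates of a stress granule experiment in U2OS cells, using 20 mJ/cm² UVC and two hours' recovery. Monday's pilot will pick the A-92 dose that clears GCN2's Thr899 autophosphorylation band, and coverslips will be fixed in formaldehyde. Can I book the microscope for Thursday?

Thursday depends on one signal fading in step with activity. If a little activity fills that signal, most can vanish unnoticed. A weak Borrelia mutant can match its parent in immunodeficient mice, probably because both approach a ceiling.

Thr899 could mislead me similarly, perhaps because self-phosphorylation needs very little working kinase. I'd keep adding drug, then run every replicate overdosed.

A-92 can block phosphorylation of GCN2's substrate, eIF2α, while Thr899 stays strong, and higher doses can raise phospho-eIF2α themselves. Labs differ on this, so Monday must test it. I'll run vehicle and twofold steps from 1.25 to 20 µM, with and without UVC, blotting phospho-Ser51 and total eIF2α. I'll book once I have the lowest dose that prevents the induced rise without lifting the unirradiated baseline.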